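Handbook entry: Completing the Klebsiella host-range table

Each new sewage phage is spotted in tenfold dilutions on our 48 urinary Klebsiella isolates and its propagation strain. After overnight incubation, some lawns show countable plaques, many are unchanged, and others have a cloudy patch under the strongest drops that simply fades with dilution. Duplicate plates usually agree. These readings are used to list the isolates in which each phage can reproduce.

1. Score each phage and isolate pair as plaques, zone only, or no effect. Leave zone-only pairs undetermined, because a phage can produce progeny without spreading fast enough to form plaques. Zones can also arise without replication, so expect only a minority to prove hosts.
2. For each zone-only pair, infect exponential-phase broth at about 0.1 phage per cell and measure the starting titre. The low dose lets progeny stand out.
3. Shake for 24 hours at 37 °C. Include phage in cell-free medium to track stability, phage with its propagation strain to confirm activity, and the isolate alone to reveal resident phages.
4. Remove the cells and titrate on the propagation strain, where progeny can form plaques.
5. Calculate log10(final titre / starting titre) in at least two independent experiments, each in duplicate. To exclude noise, require a reproducible rise beyond titration error and any cell-free change, and repeat borderline results.
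6. Count amplifying pairs as hosts, naming the broth assay. Report the others as "no amplification detected under these conditions".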